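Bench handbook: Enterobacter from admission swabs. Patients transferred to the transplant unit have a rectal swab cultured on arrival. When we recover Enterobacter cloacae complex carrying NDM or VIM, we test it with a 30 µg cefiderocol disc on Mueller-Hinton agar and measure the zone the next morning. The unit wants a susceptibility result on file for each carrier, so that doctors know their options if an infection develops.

A zone forms as cefiderocol diffuses through agar, and its size depends partly on the disc brand and on available iron, which governs drug uptake. In metallo-β-lactamase-producing Enterobacterales, minimum inhibitory concentrations (MICs) often lie near the breakpoint, so modest shifts can make susceptible isolates look resistant.

1. Accept only susceptible zones outside EUCAST's area of technical uncertainty (ATU), because the main error is false resistance.
2. Mark every other result as pending, including zones below the ATU. Most of these isolates may be susceptible, so retesting only the ATU could deny carriers a useful drug.
3. Perform microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, which controls the iron supply. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. Read the first well with a button under 1 mm or only faint haze, since slight growth can persist. File ≤2 mg/L as susceptible and higher values as resistant, subject to current breakpoints.
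5. Compare both methods on local Enterobacter, because the evidence is limited and mainly concerns Klebsiella.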